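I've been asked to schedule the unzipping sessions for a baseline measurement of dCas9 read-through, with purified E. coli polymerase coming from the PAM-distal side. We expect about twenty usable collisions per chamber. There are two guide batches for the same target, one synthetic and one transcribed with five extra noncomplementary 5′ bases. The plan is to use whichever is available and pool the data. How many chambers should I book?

Before counting, I need to know that these are replicates. The batches differ at the spot where the pairing starts to come undone, and a strand with a loose tip there is probably easier to peel away.

Polymerase takes the guide off 5′ end first, so I expect the transcribed batch to leak more. Pooling would inflate our baseline by an amount that depended on which tube we used most. More chambers would just make the wrong number more precise.

An unpaired 5′ extension weakens this block. It takes pairing with the displaced DNA strand, bridging the bubble, for an extension to strengthen it, and these five bases offer none. So the baseline will come from the synthetic guide alone. I'll treat the other as a separate condition and pilot it, since the size of its effect is unknown. For 80% power at two-sided 5% significance, separating 40% from 60% needs about 100 collisions per guide, or five chambers each. Separating 40% from 50% needs about 390, or twenty each. I'll book after the pilot, with chase time and GreB fixed throughout.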